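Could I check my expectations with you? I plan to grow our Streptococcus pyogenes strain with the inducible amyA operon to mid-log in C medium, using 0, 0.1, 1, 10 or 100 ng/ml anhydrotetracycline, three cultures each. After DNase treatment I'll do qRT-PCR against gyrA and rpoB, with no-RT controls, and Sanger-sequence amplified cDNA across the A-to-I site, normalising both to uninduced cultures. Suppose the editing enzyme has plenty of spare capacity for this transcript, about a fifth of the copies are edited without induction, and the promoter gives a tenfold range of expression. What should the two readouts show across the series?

Your qRT-PCR measures how much amyA transcript there is, whereas the Sanger trace measures what fraction is edited. Inosine reads as G in cDNA, so that fraction is roughly G/(A+G) at the site. With the enzyme far from saturation, each transcript has the same chance of being edited before it decays, however many others are present. Making ten times as many gives ten times as many edited copies, in the same proportion.

So I'd expect amyA mRNA, relative to gyrA and rpoB, to rise with anhydrotetracycline to about tenfold over uninduced, assuming your series spans the promoter's range. The lowest dose may do little, and the curve may level off towards the top, though the exact midpoint depends on your construct.

Editing should stay near 20% throughout, with a G peak about a quarter the height of the A peak, giving a normalised value of about 1 at every dose. A few percentage points of scatter would be ordinary for Sanger traces.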